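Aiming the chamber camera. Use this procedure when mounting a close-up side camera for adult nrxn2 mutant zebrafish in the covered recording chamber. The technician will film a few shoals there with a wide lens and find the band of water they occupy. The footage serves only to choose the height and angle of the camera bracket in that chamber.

Enclosure can hide nrxn2 bottom-dwelling while wild types appear unaffected, so comparing genotypes calls for both exposed and enclosed recordings. Aiming this camera depends only on where the fish swim inside the chamber, so chamber footage is enough.

1. Use the usual tank, water depth and lighting, so that the framing suits later sessions.
2. Allow five minutes for settling, then film the whole water column for ten, to capture excursions.
3. Repeat with a few shoals, since groups vary.
4. Centre the camera on the occupied band, leave a margin, and tighten the bracket.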